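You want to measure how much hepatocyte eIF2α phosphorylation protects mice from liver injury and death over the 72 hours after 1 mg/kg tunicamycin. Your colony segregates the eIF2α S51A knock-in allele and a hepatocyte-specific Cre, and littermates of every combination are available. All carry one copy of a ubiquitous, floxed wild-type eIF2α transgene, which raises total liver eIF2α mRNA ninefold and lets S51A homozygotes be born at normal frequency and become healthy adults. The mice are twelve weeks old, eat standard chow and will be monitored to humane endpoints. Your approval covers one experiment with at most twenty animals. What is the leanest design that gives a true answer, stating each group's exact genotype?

The test animals have to be S51A homozygotes carrying the transgene and Cre, so that their hepatocytes lose the only phosphorylatable eIF2α. The natural control seems to be their Cre-negative littermates. But I would be trusting that a rescued liver behaves like a normal one, and that liver has nine times the usual eIF2α message. The comparison would change phosphorylation, expression level and Cre exposure together.

Could the excess really matter? Protein may rise much less than mRNA, since unassembled subunits are often degraded, and the mice are healthy. Still, health on chow says little about acute ER stress. Surplus subunit could compete for PERK or the phosphatases, and those livers would also contain some mutant protein. I cannot tell which way that would shift protection, and its size is what I want to measure.

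I can avoid the problem by giving the controls Cre and two wild-type endogenous alleles. Both groups then lose the transgene in hepatocytes and rely on the native locus, differing at serine 51. Heterozygotes are easier to obtain, but half their hepatocyte eIF2α would be unphosphorylatable, which risks understating protection. Outside hepatocytes, my groups would still differ at the endogenous locus, although abundant wild-type transgene and full developmental rescue make that the smaller concern.

Incomplete excision would leave protected cells in the mutants. By twelve weeks it should be extensive, and I can check it in the same animals. Vehicle groups would halve my numbers for an already coarse survival comparison, whereas a pre-dose bleed can reveal existing injury.

I will use two sex-matched littermate groups of ten: Eif2s1 S51A/S51A, transgene hemizygous, Cre-positive, and Eif2s1 +/+, transgene hemizygous, Cre-positive. All receive tunicamycin, with ALT, histology and time to humane endpoint assessed through 72 hours. I will take baseline ALT and confirm hepatocyte excision at necropsy. I am confident in the comparison, though it will resolve only a large survival difference.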